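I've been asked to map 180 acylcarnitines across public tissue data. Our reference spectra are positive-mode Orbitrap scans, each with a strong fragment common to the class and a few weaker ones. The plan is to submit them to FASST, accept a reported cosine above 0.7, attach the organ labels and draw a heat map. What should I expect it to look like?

The number deciding what gets counted comes from a tool that gains speed by comparing stripped-down records. Two things can agree in outline and differ in the details that were dropped, so such a score probably misses evidence against a match.

Here the outline is the simplified spectrum in FASST's index. Anything with our common fragment could look convincing once its other peaks are out of view. I expect a crowded map, with compounds apparently in organs where the original scans don't support them. For lipids like these, counts can be about tenfold too high, though I'll have to measure our own excess. Looking over a few mirror plots won't remove it.

So the reported cosine only nominates candidates, and I need to rescore every one before counting. I'll fetch each original scan by its universal spectrum identifier, setting aside those I can't retrieve. Then I'll recompute the cosine on unfiltered peaks, paired one-to-one within 0.02 Da, with all peaks in the denominator. I'll keep hits above 0.7 with at least three matched ions, note the surviving fraction for each query, and only then attach the organ labels.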